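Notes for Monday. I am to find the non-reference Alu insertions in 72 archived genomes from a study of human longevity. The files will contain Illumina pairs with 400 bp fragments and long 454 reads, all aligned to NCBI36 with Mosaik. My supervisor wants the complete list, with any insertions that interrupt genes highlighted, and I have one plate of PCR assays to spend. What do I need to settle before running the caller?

A hurried list would present false insertions as interrupted genes while its random PCR check looked excellent. Human Alu candidates near 7SL RNA annotations are often false. That knowledge comes from PCR of gene-interrupting candidates with no matched comparison, but it is enough for me to act on. The class is small, so a random draw could easily contain none of it. An Alu mask won't catch it either, because RepeatMasker puts 7SL under srpRNA, even though Alu derives from it.

I therefore need two annotation tracks, one for reference Alus and one for 7SL.

I'll start with the pairs. Those flanking reference Alus mimic insertion support, an observation from looking at alignments rather than counting errors. A token pad would leave them in, so I'll mask a full fragment length, 400 bp, on each side of every annotated Alu. A call will need at least two fragments at its 5′ breakpoint and two at its 3′ breakpoint, pooled over all 72 people.

The long split reads cross the junction directly and don't depend on fragment length. I'll leave the Alu mask off them and accept one fragment across either breakpoint.

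Then I'll merge calls within 100 bp, keeping the split-read position wherever there is one. From the merged set I'll remove everything within 200 bp of 7SL, whichever evidence supports it. These widths are workable starting values, and I can't say how many real insertions they cost. The 7SL step should take only a small fraction of the list, and I expect an overall false discovery rate under about 3%.

That overall rate won't tell me about the genes my supervisor cares about. I'll divide the plate between a random sample and a separate set of gene-interrupting candidates, hand over the filtered list, and highlight as confirmed the gene interruptions that pass PCR.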